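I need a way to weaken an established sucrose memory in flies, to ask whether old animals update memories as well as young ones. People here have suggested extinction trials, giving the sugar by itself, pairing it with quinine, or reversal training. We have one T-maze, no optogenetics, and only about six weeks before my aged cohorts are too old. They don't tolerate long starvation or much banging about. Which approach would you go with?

I'd go with extinction, because it needs little handling and adds no feeding or bitter taste, both of which could differ with age.

Train with sucrose for 2 minutes. Three hours later, give two 2 minute exposures to the rewarded odour alone, 15 minutes apart, and test at six hours. Use tubes on a separate air line to keep the maze free. Compare each age with its own mock-exposed controls, aiming for 8 to 12 reciprocal pairs per group, and test the age by treatment interaction.

Spend week one piloting on spare flies. Start with 12 to 16 hours of starvation on 1% agar, adjusting each age towards similar control scores. Old flies need to score about 0.25 or more for a drop to be measurable, so shorten the delays if necessary.

- Sugar alone is my fallback if handling proves limiting. At three hours, give 5 minutes on dried sucrose paper in housing-type agar vials with no added odour. Use vials wherever you trained, because sugar in the T-maze or with a novel odour can leave the memory intact. Pilot it at both ages, as old flies may respond differently. It needs a satiety control, such as 5 minutes on ordinary food, because sated flies stop expressing the memory.
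- Reversal is better if you care about switching preferences, but poor new learning can look like poor updating.
- Quinine comes last, since it suppresses feeding and adds a competing aversive memory.

Run both ages together in weeks two to four, leaving two weeks spare.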